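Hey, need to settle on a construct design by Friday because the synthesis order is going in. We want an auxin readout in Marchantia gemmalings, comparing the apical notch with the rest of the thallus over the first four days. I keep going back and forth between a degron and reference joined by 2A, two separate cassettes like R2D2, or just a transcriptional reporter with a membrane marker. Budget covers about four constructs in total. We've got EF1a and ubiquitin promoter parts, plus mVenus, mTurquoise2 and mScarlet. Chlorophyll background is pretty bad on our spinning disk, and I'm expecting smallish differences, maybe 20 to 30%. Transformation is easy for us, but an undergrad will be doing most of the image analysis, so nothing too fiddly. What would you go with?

I'd go with the 2A design, using a nuclear DII degron fused to mVenus and a nuclear mTurquoise2 reference. One transcript removes most of the promoter variation that could swamp a 20 to 30% difference, and nuclei are easy to segment.

I'd spend the four constructs like this:

1. Make the sensor under the ubiquitin promoter, which is my first choice for even expression across the thallus.
2. Make an identical version with a nondegradable mutant degron. You need this because growth and fluorophore maturation can produce a notch pattern without any auxin difference.
3. Make the sensor under EF1a, which is strong but favors the notch, as insurance against a dim signal.
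4. Make its matching nondegradable control.

Give each protein its own nuclear localization signal, and check that the 2A junction leaves both in frame. Before Friday, image wild-type gemmalings with your intended settings. Bandpass filters around 460 to 500 nm and 520 to 550 nm should exclude most chlorophyll emission. If you lack a laser near 445 nm or the cyan background is poor, use mScarlet with a bandpass ending below about 630 nm, accepting that its slower maturation may bias the ratio in young cells.

Two cassettes are the fallback if 2A separation is poor, which would show as the reference dropping along with mVenus after auxin. A transcriptional reporter is better for asking about downstream response, but is harder to quantify at this effect size.

Screen about ten lines per construct and keep three, working from gemmae to avoid chimeras. Confirm that 1 to 10 µM auxin lowers the sensor ratio within an hour or two and leaves the control alone.

Give the undergrad one macro that segments on the reference, subtracts background, and reports median ratios at fixed distances from the notch for each gemmaling. Take gemmae from similarly aged cups and image at the same time daily, since leaving the cup starts their clock.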